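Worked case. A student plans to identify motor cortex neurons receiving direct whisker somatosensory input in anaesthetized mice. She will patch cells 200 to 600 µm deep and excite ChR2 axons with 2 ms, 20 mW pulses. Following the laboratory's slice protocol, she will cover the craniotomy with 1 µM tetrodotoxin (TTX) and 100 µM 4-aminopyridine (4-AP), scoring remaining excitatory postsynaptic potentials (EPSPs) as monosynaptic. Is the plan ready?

Begin by asking where the recipe was developed. A protocol moved to a new preparation carries two untested assumptions: that its doses reach their targets, and that each ingredient still has a job.

The first is doubtful here because a concentration suited to bathing thin tissue must now act from the brain's surface. Deep neurons might keep firing, so that relayed EPSPs are scored as direct and connectivity is overestimated. The second fails on a fact that could not be deduced from slices. With strong light in vivo, direct EPSPs persist in TTX alone while indirect ones are lost. The difference is unexplained, but it makes 4-AP, a convulsant, unnecessary.

The plan therefore needs revising. She should omit 4-AP, record baseline responses, and apply TTX at 1 mM, the concentration known to work, although the minimum is undetermined. Once current injection fails to evoke spikes, she should repeat the same pulses. Cells with persisting EPSPs count as connected, and the rest have no detectable direct input.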